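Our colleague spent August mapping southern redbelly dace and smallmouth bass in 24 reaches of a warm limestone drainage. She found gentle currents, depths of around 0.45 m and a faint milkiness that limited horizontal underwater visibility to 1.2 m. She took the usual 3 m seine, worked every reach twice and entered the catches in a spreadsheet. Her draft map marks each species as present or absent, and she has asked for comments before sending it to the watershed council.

Visibility of 1.2 m is enough for snorkeling, and both targets swim in the open. An observer can often detect such fish two to three times as readily as a short seine, possibly because they dodge nets while staying in view. The milkiness does not justify netting, which also becomes less effective as clarity falls. Her depths would have helped a snorkeler while doing nothing for the seine.

The absences are therefore doubtful. If per-visit detection were 0.3, two independent visits would miss (1 − 0.3)², or about half, of the occupied reaches.

She should resurvey while baseflow lasts, snorkeling 100 to 200 m per reach at least twice in good light and advancing upstream at about 2 m per minute. Seining after some swims would provide a direct comparison. She should record clarity, depth, velocity and temperature, then fit an occupancy model whose detection terms include these, depth squared, species and method. Species, clarity and depth effects should vary by method. Wherever a miss remains plausible, the map should say "not detected" until further visits settle it.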